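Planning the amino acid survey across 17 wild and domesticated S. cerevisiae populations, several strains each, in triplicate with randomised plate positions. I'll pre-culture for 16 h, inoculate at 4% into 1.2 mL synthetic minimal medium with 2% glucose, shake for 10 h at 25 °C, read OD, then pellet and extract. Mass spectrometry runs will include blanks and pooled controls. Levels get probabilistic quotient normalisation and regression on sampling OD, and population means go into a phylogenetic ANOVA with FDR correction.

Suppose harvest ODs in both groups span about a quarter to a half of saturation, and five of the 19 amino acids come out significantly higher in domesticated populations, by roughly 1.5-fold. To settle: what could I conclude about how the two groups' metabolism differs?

Fixed-time harvesting with OD as a biomass measure works best for closely related laboratory strains that grow at similar rates and stay evenly suspended. Wild and domesticated isolates need not share either property, so both deserve a look.

The main concern is that after 10 h one group could be further along its growth curve, since amino acid pools shift as nutrients run down. To explain the result, the groups would need to differ systematically in growth stage, or one would need to be approaching glucose exhaustion. Here both span a quarter to a half of saturation, a window of about one doubling in which cultures started on 2% glucose should still be fermenting and growing. The shared range leaves little room for a group offset, and regression on OD removes much of the remaining trend. Growth stage is therefore an unlikely source of a 1.5-fold difference.

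Diverse isolates also vary in cell size and clumping, which changes the biomass represented by an OD unit. That error would scale all amino acids together, however, and quotient normalisation removes it. The normalisation itself assumes that most compounds are unchanged, which is reasonable with 14 of 19 showing no significant difference.

The supported conclusion is that domesticated populations hold roughly 1.5-fold larger pools of these five amino acids, relative to their overall amino acid profile, during growth in glucose minimal medium at 25 °C. The difference is associated with domestication beyond what the modelled ancestry explains. Because the medium supplies no amino acids, it reflects how the cells balance their synthesis, use and storage. Pool sizes alone do not show faster biosynthesis, or establish that selection during domestication caused the change.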